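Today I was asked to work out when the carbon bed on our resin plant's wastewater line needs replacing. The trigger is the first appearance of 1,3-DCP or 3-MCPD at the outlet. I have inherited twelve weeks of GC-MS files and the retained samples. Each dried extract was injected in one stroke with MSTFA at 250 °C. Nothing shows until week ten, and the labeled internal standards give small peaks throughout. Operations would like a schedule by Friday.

Week ten is only when this assay first saw something. If its sensitivity is poor, I will schedule replacement too late. The derivatives have to form inside the inlet, and MSTFA, which boils around 130 °C, probably does not stay long enough at 250 °C. That could explain the weak internal standards.

I will therefore try 100 °C first, with 60 seconds splitless, a 60 °C oven and 1.5 mL/min of helium. The syringe gets 1 µL of MSTFA, 0.2 µL of air and 1 µL of dry extract. I also need a deactivated retention gap and propylene carbonate keeper.

For a benchmark, I will hold equal volumes of standard and MSTFA at 70 °C for an hour, leaving the septum intact so that nothing volatile escapes. My apparent yield is the co-injection area divided by the benchmark area for the same injected amount. I must use raw areas, because isotope ratios cancel the very loss I am looking for.

This cool optimum has not held in every lab, and its explanation is inferred. I will check it with four injections each at 60, 80, 100, 140 and 250 °C, choosing by the poorer compound's yield and scatter. Too little heat will hurt both reaction and transfer.

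I expect to lose over half the response even then. If I can borrow the programmable inlet, I will climb from 60 to 250 °C at 2 °C/s with the split closed for 120 seconds, which should help 1,3-DCP most.

After that, I will add both labeled analogues to the retained samples, extract them and calibrate under identical injection conditions. Effluent spiked at the reporting limit will test sensitivity, and blanks after high standards will keep carryover from imitating breakthrough. Provided the samples have kept well, I can base the schedule on the earliest confirmed detection.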